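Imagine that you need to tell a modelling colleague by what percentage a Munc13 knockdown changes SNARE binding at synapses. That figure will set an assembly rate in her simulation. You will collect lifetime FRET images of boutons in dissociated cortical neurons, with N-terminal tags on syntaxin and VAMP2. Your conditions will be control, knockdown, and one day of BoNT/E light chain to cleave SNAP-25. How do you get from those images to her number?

Everything turns on the denominator. BoNT/E leaves these boutons about 12–16% bound, out of a normal 30–35%. Subtract that as background and you nearly halve the denominator, almost doubling your percentage effect.

So add donor-only boutons, and measure every bound fraction from that zero at matched acceptor expression. Then calculate 100 × (knockdown − control) / control. Send your colleague that number, and list the BoNT/E value separately as toxin-resistant FRET, keeping it out of any model term for release-ready vesicles or binary complexes.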